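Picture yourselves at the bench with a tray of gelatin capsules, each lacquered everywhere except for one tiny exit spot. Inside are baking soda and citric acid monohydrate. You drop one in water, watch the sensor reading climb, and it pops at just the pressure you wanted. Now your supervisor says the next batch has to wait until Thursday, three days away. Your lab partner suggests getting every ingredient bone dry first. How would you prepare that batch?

Look at that exit spot: it's bare gelatin, and it probably gets weaker every minute it's wet. Your gas is racing against that. Now, the water in the monohydrate helps make gas quickly. Take it out, and your pop comes late, at perhaps two-fifths of the pressure. So leave the acid alone and dry the air. Build the capsules and seal them in foil at 15–19% relative humidity. If you ever need dried acid, cover that spot while pressure develops. This hasn't been widely tested, so measure five today and five on Thursday.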